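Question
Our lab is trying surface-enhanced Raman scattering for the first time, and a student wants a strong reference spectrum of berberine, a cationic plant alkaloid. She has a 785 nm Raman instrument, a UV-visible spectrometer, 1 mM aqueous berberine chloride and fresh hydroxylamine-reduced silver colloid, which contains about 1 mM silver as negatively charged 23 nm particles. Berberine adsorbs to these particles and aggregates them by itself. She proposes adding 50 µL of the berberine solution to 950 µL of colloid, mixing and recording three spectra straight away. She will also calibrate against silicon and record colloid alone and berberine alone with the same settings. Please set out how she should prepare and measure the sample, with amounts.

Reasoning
Her mixture would contain 50 µM berberine, and because berberine is both the analyte and the aggregating agent, that dose also decides what structure the silver forms. It is worth comparing it with the available surface.

A 23 nm sphere contains roughly 370,000 silver atoms, so the colloid is about 2.7 nM in particles, each with around 1,700 square nanometres of surface. Allowing about one square nanometre per molecule, a monolayer takes only 4 to 5 µM berberine. Even with tighter packing, she would be adding several times what the silver can hold.

The excess would contribute little signal, but it could neutralise the particles abruptly and drive them into large clumps that settle out of the beam. Alternatively, rapid coating could alter how they join. Strong enhancement at 785 nm needs suspended clusters with narrow gaps, since isolated particles this small resonate near 400 nm. Her dose might work briefly, but it risks a weak or drifting spectrum, and the best dose cannot be calculated exactly.

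The accompanying chloride is only 50 µM, far too little to aggregate the colloid by salt screening, and added salt is unnecessary given what berberine already does. Fluorescence should be minor because 785 nm is far from berberine's absorption. Her silicon calibration and both blanks are sensible as they stand.

I would have her dilute 100 µL of stock with 900 µL of water to make 100 µM berberine. To separate 950 µL portions of colloid, she should add 10, 25 or 50 µL, with water bringing each addition to 50 µL. This gives 1, 2.5 and 5 µM, with her original mixture serving as the high comparison. She should prepare each just before measuring, mix identically, and record at about one, five and ten minutes, starting with ten-second exposures at modest power.

The UV-visible spectrometer will show whether useful clusters persist, as raised extinction near 785 nm without a general collapse. She should take her three reference spectra from the strongest steady mixture, which I expect, with moderate confidence, to be around 2.5 to 5 µM.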